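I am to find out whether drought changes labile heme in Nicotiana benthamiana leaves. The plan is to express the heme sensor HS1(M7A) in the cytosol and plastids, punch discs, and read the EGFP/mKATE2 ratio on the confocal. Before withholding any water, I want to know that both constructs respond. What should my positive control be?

My reflex is a hemin bath, but without surfactant it gives no detectable HS1(M7A) response in these discs, even in the cytosol. I could end up discarding two good constructs.

I'll have the leaf change its own heme. The precursor 5-aminolevulinic acid (ALA), at 1 mM in 20 mM Tris, pH 7.4, for 24 hours in darkness, raises labile heme in the cytosol, plastids and mitochondria. That quenches EGFP and lowers the ratio. Gabaculine, at 250 µM in PBS for 24 hours, inhibits ALA synthesis and raises the ratio. Each needs its own buffer control. Nuclei barely respond, so I won't validate there.

Labs get different results with hemin, so I should try it on our plants. Age-matched cytosolic discs will get 0.5 mM hemin or vehicle alongside the ALA set, plus a brief hemin dip to account for light absorbed by surface pigment. I'll rinse them and image away from the edges. Hemin stays only if it repeatedly brings the ratio below both controls. Today I'll order ALA and gabaculine.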